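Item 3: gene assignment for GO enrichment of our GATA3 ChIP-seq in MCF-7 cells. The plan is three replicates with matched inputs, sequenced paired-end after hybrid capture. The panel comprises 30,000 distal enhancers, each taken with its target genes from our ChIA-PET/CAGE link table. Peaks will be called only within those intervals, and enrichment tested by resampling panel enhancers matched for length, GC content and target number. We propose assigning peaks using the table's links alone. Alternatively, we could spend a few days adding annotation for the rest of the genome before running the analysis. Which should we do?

Hybrid capture and the restriction on peak calling together fix which regions can enter this analysis. Every peak will lie within one of the 30,000 panel enhancers, and each of those was taken with its target genes from the link table. No peak can therefore be left without an assignment. Incomplete link coverage, which could discard many peaks in a genome-wide ChIP-seq experiment, does not arise here, and off-target reads cannot introduce it because no peaks will be called from them.

A second risk is selection bias. Enhancers with ChIA-PET and CAGE support tend to be active and connected to expressed genes, so their targets would probably show GO enrichment against the whole genome regardless of GATA3 binding. The proposed null, however, is drawn from the same panel and passes through the same links, so it shares that selection. Matching on target number accounts for enhancers that contribute many genes, while matching on length and GC content addresses major influences on capture and peak detection. The matched inputs further account for uneven recovery.

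The table may still contain false links or miss real ones. Annotating the rest of the genome would not correct either error, since it would describe regions that supply neither peaks nor resampled enhancers. Adding nearest-gene assignments within the panel would change the gene lists, but distal enhancers often skip their nearest gene, so there is no assurance that it would improve them. Adding outside genes to the background would actually weaken the test by including genes that could never have been selected.

What remains is a limit of scope. The result will describe the functions associated with GATA3-bound enhancers relative to comparable enhancers on this panel. Extending that statement to promoters or other uncaptured sites would require binding data from those sites, which annotation cannot supply.

The extra days would thus add nothing that the test uses. Assign the peaks using the table's links alone and run the analysis as proposed.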